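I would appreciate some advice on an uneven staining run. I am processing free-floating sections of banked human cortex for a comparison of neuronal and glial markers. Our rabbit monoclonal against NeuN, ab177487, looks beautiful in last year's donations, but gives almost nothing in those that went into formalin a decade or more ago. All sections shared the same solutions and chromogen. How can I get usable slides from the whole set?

Most people would add more primary antibody or leave the pale sections longer in DAB. That may only raise background, and unequal development spoils comparisons. Change the antibody instead. Expect ab177487 to struggle beyond roughly five years in formalin, while Abcam ab104224 can remain useful for about twenty. Both are monoclonals, so go by what works in equally old specimens.

Heat 50-μm sections for 20 minutes in tubes of 10 mM citrate with 0.05% Tween 20, pH 6.0, standing in boiling water. Cool on ice, quench peroxidase, and give one hour in 50% ethanol. Block for two hours in 10% goat serum with 1% albumin. Incubate in ab104224 at 1:5,000 for 18 hours at room temperature. Follow with biotinylated anti-mouse IgG at 1:200 and avidin-biotin complex, one hour each. Develop everything equally in glucose oxidase-nickel-DAB, for about ten minutes.

Balance your groups for fixation time too, since it depresses NeuN, Iba1 and Nissl staining but can boost GFAP. Reports are inconsistent across labs, so test your earliest and latest donations before committing the rest.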